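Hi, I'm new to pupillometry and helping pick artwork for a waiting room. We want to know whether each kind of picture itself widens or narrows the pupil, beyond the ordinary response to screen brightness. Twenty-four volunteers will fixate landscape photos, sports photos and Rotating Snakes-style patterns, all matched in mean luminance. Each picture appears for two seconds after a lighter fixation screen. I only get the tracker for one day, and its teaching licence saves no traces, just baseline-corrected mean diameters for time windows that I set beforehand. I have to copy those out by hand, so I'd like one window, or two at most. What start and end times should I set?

With no saved traces, anything that cancels inside a window is lost for good, so I need to work out the likely shape of the response. The pupil takes about a quarter of a second to react. The step down from the lighter fixation screen should then produce a slow dilation through much of the two seconds, which makes a single late window tempting.

But a picture also delivers edges, contrast and colour. Their sudden appearance can briefly constrict the pupil even when mean luminance falls, usually most strongly somewhere between half a second and a second. Dense, high-contrast Snakes patterns are good candidates for this. Interest in a sports scene, or illusory motion, could widen the pupil later. One picture might therefore narrow and then widen it. A long average could report nothing, while a late window alone would miss the narrowing. That justifies copying two numbers.

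The fixation screen also affects what those numbers mean. Baseline correction removes starting diameter but leaves the dilation caused by darkening. Matching mean luminance helps comparisons between categories, yet saying that any category widens or narrows the pupil requires the same brightness step with no picture. A plain grey trial provides that without another window.

Fixation limits gaze-angle errors, so I am not worried about those. I would leave contrast and colour unmatched, since they are part of the artwork being judged.

I would set 0.4 to 1.0 seconds and 1.4 to 2.0 seconds after picture onset. Randomly intermix plain grey trials at the pictures' mean luminance, following the same fixation screen, and subtract each volunteer's grey value in each window. Negative means narrowing and positive means widening. I am fairly confident in these timings, although a reversal between the windows is only a possibility.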